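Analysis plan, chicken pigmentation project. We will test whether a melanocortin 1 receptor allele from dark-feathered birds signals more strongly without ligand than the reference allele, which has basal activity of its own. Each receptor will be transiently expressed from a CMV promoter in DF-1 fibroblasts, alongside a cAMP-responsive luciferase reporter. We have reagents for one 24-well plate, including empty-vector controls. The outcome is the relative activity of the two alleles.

We will lyse about 9 hours after adding transfection mix, using 100 ng each of receptor and reporter plasmid per well. By 24 hours, two overexpressed receptors can both saturate the response, concealing even a threefold difference despite signaling indirectly. Each signal will be divided by the time-matched empty-vector signal, and the dark allele's induction by the reference allele's. Both must clearly exceed background and show equal abundance by immunoblot. Nine hours is a lightly tested starting point, so similar inductions will prompt a follow-up with less receptor plasmid before we claim equivalence.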